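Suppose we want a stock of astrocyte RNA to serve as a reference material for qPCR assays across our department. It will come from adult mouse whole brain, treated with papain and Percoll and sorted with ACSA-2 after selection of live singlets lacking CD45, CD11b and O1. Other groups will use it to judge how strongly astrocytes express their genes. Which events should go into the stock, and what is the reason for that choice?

Pooled RNA is the sum of what every collected event carries, whether or not any neurons survive. Adding ACSA-2-intermediate events to high cells raises neuronal and endothelial markers despite your exclusions, so omitting them lowers both, though not to zero. Why they carry this RNA is unknown. They might be other cells and debris, or dim or damaged astrocytes bearing foreign transcripts, but the conclusion holds either way. Make the stock from ACSA-2-high cells alone, and release it after confirming that Tubb3, Snap25, Pecam1 and Tie1 are low beside Slc1a2.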